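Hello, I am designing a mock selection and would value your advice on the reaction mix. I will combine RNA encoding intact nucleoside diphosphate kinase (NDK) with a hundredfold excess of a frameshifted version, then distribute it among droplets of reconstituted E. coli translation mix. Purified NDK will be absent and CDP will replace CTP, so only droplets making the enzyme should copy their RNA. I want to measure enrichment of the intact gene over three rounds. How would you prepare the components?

Leave out trigger factor as well. Its preparations can carry high NDK-like activity that survives stringent repurification, and background CTP production would let your frameshifted RNA replicate too. This is known from one laboratory's stock and protocol, so regard yours as a possible carrier. Peptide synthesis proceeds without this chaperone.

Put the other proteins through two successive stringent affinity columns, and wash the ribosomes twice with 0.33 M KCl and 1% Triton X-100 before returning them to low salt. Run all three rounds in that mix, with frameshift-only droplets to measure residual replication.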